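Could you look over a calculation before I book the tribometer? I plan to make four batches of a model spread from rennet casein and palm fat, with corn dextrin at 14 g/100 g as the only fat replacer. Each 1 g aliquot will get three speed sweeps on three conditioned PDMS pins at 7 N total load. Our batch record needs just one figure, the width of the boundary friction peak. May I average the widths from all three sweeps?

Yes, average them. Pooling causes trouble when the sweeps describe different states of the sample. In full-fat, water-replaced and lactose-containing versions of this spread, the boundary peak becomes lower and narrower after one sweep. For those recipes, the mean first sweep of fresh aliquots should represent the intact product, with later sweeps reported separately.

Your recipe uses corn dextrin alone, which nearly stops the narrowing, and at 14 g/100 g the choice of sweep matters least. Since width is all you need, separating the sweeps would add little to the record.

Load a fresh aliquot on clean pins and run your three sweeps. Measure the width of each peak by the same definition, and calculate (width 1 + width 2 + width 3)/3. Then average these values across the aliquots of each batch. Calculate the standard deviation between aliquots, because repeated sweeps of one loading are not independent samples.

Steady widths would not prove that the emulsion is stable, so enter the result simply as the batch's mean peak width over three sweeps.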